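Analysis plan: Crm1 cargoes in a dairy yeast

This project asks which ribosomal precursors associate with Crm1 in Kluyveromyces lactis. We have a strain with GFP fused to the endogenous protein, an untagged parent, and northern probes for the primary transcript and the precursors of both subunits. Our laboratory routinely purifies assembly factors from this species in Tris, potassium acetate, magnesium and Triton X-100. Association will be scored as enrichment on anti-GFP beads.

A northern signal arises only if the particle stays on Crm1 throughout binding and washing. In Saccharomyces, our routine buffer can lose every such association, whereas a phosphate formulation recovers 35S, 27S and 20S without supplementary Ran.

We will therefore use 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% NP-40, with RNase and protease inhibitors. Because transfer between species is uncertain, one extract will be divided between both buffers. Absences will be interpreted only where pre-40S and pre-60S cargoes are recovered.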